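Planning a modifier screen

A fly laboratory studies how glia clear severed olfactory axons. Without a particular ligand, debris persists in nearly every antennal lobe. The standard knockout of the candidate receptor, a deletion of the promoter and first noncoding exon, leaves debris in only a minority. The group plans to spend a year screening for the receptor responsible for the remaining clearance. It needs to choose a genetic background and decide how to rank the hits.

The screen needs a background verified to lack the receptor protein, and making that stock may remove the reason for screening. A promoter deletion spares the coding sequence, so weak transcription could supply enough receptor to clear most debris. Enhancers of such an allele may lie in the same pathway or a parallel one, and ranking them by strength will not tell the two apart.

First, blot brain extracts from mutant and wild-type flies at the age used for injury, checking which isoforms the antibody recognizes. If protein remains or the result is uncertain, delete the coding region and confirm protein loss. Then score the new deletion, the standard allele, the ligand null and wild type together, recording both how often debris persists and how much remains. Confirm the defect with a second axon marker and a rescue construct.

If the deletion matches the ligand null, the original gap gives no reason to seek another receptor. If it remains milder, run the screen in that background and rank hits by how much of the gap they close.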